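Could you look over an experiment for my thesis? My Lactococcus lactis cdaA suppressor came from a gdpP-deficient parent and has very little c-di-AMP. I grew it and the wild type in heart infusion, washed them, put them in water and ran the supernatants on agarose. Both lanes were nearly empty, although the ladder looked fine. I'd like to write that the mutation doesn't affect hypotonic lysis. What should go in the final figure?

Hold that sentence until you have changed the culture medium. Heart infusion can conceal this defect, and so can GM17 or added salt. Cells retain the protection through washing, possibly because they grew with lower turgor.

Build the figure around unsalted GY: dissolve 13.3 g glucose and 13.3 g yeast extract, add 10 mL of 0.1 M K2HPO4, and bring to a liter. Seed it 1:100 from GM17 starters and harvest around OD600 0.5. Your main lanes are the two strains in GY. Follow them with rescue lanes of mutant grown in GY plus 0.05, 0.1, 0.15 and 0.2 M NaCl.

For each, rinse the cells from 1.5 mL in 0.1 M potassium phosphate/10 mM MgSO4, pH 6.5, and again at one-tenth strength. Take them up in 100 µL water, pellet within sixty seconds, and load 20 µL of the liquid. Run the rinses too, in case material escaped early.

I'd anticipate strong mutant bands that weaken with salt. Few strains have been examined, though, so repeat your heart infusion pair alongside.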